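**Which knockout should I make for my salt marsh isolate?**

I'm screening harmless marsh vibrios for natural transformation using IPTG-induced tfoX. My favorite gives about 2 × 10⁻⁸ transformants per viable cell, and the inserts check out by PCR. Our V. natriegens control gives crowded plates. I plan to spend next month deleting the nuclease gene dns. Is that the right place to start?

**Best answer:** Blaming Dns now could mistake incomplete competence induction for DNA degradation. Uptake and integration also require the regulator QstR, which may remain scarce despite tfoX induction. Testing this takes only a plasmid swap, so do it first.

Clone qstR behind tfoX in the same inducible operon. Compare that with tfoX alone and empty vector, using equal donor amounts and replicate measurements of resistant colonies per viable cell. A weak transformer can gain roughly 100-fold, although evidence is limited and superiority to dns deletion is untested. If yours stays weak, check quorum sensing and competence transcripts, then Dns.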